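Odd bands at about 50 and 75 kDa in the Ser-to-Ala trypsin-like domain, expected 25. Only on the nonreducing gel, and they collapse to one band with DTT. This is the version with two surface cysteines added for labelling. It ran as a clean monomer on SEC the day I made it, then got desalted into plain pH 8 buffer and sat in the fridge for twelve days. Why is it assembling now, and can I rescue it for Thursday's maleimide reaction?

Those are disulfide-linked dimers and trimers, and you can very likely rescue the prep for Thursday. Exposed cysteines oxidize readily in air at pH 8, helped by trace metals, and having two per molecule lets them form chains. Twelve days without reductant is plenty, and the collapse with DTT confirms the cause.

On Thursday, add 5 mM fresh DTT for 30 to 60 minutes at room temperature, spin, and run SEC into degassed 50 mM HEPES or phosphate, 150 mM NaCl and 1 mM EDTA at pH 7.0. This removes both lingering aggregate and the DTT, which would consume your maleimide. If material is short, use 1 to 2 mM neutralized TCEP and two successive spin desalts. TCEP also reacts with maleimides, so it is worth removing.

Label straight away, using roughly 50 µM protein and five to ten equivalents of maleimide per cysteine from a fresh stock in dry DMSO, keeping solvent below 5%. Allow one to two hours at room temperature in the dark, quench with DTT and remove the free label. Intact mass is the best check for two labels per chain.

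One thing to check is whether your domain has native disulfides. HtrA-type domains generally don't, but close trypsin relatives do, and opening them invites misfolding and stray labelling. In that case, start with one to two equivalents of TCEP per protein on ice and use the lowest dose that clears the ladder.

Try a small aliquot beforehand. You want one band on a nonreducing gel and about two thiols per protein by Ellman's assay after desalting. Add 20 mM N-ethylmaleimide to the gel sample before SDS so that disulfides can't shuffle during heating. If much of the reduced protein still elutes early on SEC, label only the monomer fraction or make a fresh batch. Next time, label on the day of purification or flash-freeze aliquots, with 0.5 mM TCEP if there are no native disulfides.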